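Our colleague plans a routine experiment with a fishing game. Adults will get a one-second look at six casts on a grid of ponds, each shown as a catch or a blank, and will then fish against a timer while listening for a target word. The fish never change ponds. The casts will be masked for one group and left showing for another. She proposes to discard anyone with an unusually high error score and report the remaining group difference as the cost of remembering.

The exclusion should go. Masking leads roughly a seventh of adults to repeat every cast habitually, blanks and all, which is uncommon with the casts showing. Her rule risks discarding these people, who generate much of the gap. Their copying might reflect a different goal, but it might be a response to limited memory, so the remainder cannot be called the cost of remembering. A pooled mean alone also misleads, because it suggests widespread forgetting when these players recalled all six ponds.

She should balance rounds across zero to six catches, hold timing and instructions constant, and tally ignored catches apart from repeated blanks. Anyone who duplicates the full set on half or more of the rounds containing a blank counts as a habitual copier. That criterion finds the subgroup, though rival criteria haven't been tried against it.

She should then compare copier proportions. If both are low, averages by error type will do, without proving forgetting, as sloppy copies go undetected. Otherwise, she should report everyone together and the copiers separately.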